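An ingredient added merely to support an experiment can end up steering it, because weak effects become strong at high concentration.

For example, the protease inhibitor PAI-1 keeps well in concentrated ammonium sulfate. Copper normally inactivates it, but works poorly in that solution, possibly because the salt steadies the protein or hinders metal binding. Adding more copper overlooks the cause. Any medium chosen for one job may likewise obstruct another.

**Exercise**

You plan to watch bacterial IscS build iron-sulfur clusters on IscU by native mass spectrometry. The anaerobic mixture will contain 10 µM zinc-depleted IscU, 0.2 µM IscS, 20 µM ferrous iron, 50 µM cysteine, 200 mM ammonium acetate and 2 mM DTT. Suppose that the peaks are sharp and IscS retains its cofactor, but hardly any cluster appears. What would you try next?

**Solution**

One component dwarfs the rest and was picked for the instrument's convenience. At that level, it needs very little affinity to get in a reactant's way. Acetate corresponds to the storage salt, and cluster assembly to the suppressed copper reaction. It does inhibit assembly, possibly by competing for iron or the enzyme's cysteine site, so intact proteins can appear inactive. Adding more IscS is the equivalent of adding more copper, and it piles up sulfur adducts that obscure the product.

PAI-1 needs its salt lowered, but here you should swap salts. Put both proteins into deoxygenated 200 mM ammonium formate, pH 8.0, keeping one IscS per fifty IscU. Formate supports assembly less well than Tris/NaCl, so measure anaerobic initial slopes at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. Then infuse a fresh formate reaction and compare its progress with the optical trace.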